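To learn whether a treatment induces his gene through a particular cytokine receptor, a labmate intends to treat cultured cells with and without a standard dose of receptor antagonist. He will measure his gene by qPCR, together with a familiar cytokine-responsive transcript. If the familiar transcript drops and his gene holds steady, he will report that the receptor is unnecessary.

His evidence of blockade comes from a different gene than his conclusion does. In renal tubular cells given IL-1β, anakinra can suppress IL-1β mRNA roughly tenfold without appreciably reducing Fas, likely because Fas saturates at far less ligand. His system could behave similarly.

He should map his own gene's cytokine dose-response, then test nontoxic antagonist doses against enough cytokine to induce it fully and cover the treatment's exposure. Unless a dose brings that gene close to baseline, he should report a negative result as inconclusive.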